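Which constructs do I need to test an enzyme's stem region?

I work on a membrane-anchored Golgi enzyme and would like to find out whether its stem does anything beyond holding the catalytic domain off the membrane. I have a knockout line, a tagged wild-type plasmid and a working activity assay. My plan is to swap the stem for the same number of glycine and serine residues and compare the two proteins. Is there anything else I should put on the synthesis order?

Yes, add a very short linker and, above all, one about half as long as the stem. Keeping the residue count does not keep the length: each residue contributes around 1.5 Å in a helix but up to about 3.5 Å in a stretched chain. An oversized tether can cost activity that a shorter one preserves, and your two-way comparison would blame that loss on sequence.

Start by predicting the stem's secondary structure. Then order linkers of about four residues, 50–60% of the native count, and the full count. If the stem is mostly helical, the middle one is your best bet. You can also estimate it by multiplying the helical residues by 1.5/3.5 and adding the nonhelical ones, although this unvalidated shortcut ignores coiling. Support for the intermediate starting point is limited, and it may not suit disordered stems or those containing folded domains, so keep all three.

Put the set and wild type into your knockout line. Measure the product in cells, along with lysate activity per amount of enzyme. That amount should include clipped forms that probably retain the entire catalytic domain, because leaving them out can flatter a construct.

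Next, image each protein against endoplasmic reticulum and Golgi markers. Poor activity together with reticulum retention hints at misfolding or faulty trafficking, which a different length could cure.

Now let the best linker answer your question. If any one matches wild type, activity does not need the native sequence in your conditions, however badly the others do. Rescue could still be weaker at endogenous levels. If all fall short, sample more lengths near the strongest. Deletions of individual helices and a soluble version with no stem provide independent checks.

Finally, run a cycloheximide chase and a co-immunoprecipitation between copies with different tags. A stem that is dispensable for activity can still govern lifetime and assembly.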